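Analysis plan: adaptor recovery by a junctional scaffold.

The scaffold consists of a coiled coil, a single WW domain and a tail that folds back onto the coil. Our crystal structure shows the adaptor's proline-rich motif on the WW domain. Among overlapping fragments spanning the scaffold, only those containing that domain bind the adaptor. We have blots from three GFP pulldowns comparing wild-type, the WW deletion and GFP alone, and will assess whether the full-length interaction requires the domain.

Below saturation, a pulldown signal arises from all available sites, each contributing its accessible fraction divided by its dissociation constant. In a closed protein with several sites, a deletion can therefore raise recovery by uncovering the others. Here, fragment mapping found just one site, so opening the scaffold would uncover no substitute.

We will run the standard comparison, dividing adaptor signal by captured bait within each experiment and using GFP alone to define background. We expect the deletion to lose binding, and will read that loss as a requirement for the domain.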